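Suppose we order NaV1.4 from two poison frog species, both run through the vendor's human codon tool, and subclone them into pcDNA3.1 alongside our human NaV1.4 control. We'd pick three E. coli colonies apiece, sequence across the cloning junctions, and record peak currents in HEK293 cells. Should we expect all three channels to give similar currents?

I wouldn't count on it. You are checking only the ends of long inserts that bacteria have copied. Interior segments can vanish during growth, probably favoured by sequence features that an expression tool has no need to remove. Your frog clones could therefore have perfect junctions and missing middles, and their lost current would look like a species difference.

Routine optimization does not reliably stabilize these frog genes. Resynthesizing them for the greatest possible nucleotide difference from the originals does, though the evidence is qualitative. Use the most divergent synonymous codons, remove new repeats and promoter-like motifs, and bypass the vendor's tool. Digest and sequence each preparation completely. Even intact recoded genes may give only a sixth to a third of the human current density, so include mock-transfected cells and judge integrity from the sequence.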